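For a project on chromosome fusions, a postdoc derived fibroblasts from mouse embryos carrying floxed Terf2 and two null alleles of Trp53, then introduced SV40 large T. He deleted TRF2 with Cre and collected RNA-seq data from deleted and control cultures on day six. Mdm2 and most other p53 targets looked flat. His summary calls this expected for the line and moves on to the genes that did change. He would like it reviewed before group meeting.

The usual approach is to accept flat p53 targets as a property of an immortalized line, and its flaw is that large T only restrains the p53 protein. When the gene is intact, sustained telomere uncapping in mouse fibroblasts can still induce those targets and halt proliferation. These embryos, however, carried two null alleles of Trp53. There is no p53 for the damage to activate, however long it lasts, so his reading is right and the ordinary analysis can go ahead.

1. Match the samples to the genotyping records, as for any experiment with engineered cells.
2. Verify the deletion by showing that TRF2 and its partner RAP1 have declined. Flat p53 targets say nothing about whether Cre worked in this background.
3. Check that deleted cells still made up most of the culture at harvest, because any that escaped Cre would weaken every expression difference.
4. Inspect library quality and replicate clustering, then compare deleted with control cultures using a standard count model and a false discovery rate correction.
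5. Run pathway enrichment on the ranked genes and follow up the leading changes by quantitative PCR. If Cdkn1a or Gdf15 rises, read that as regulation by other factors, since both can be induced without p53.
6. Report the results as the response to TRF2 loss in p53-null fibroblasts, and state the genotype beside the remark about flat targets so that readers can see why it was expected.

He does not need extra experiments to search for residual p53 activity, and he has no reason to treat the missing response as a technical failure. Once the routine quality checks pass, the summary can go to group meeting with its conclusion as written.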